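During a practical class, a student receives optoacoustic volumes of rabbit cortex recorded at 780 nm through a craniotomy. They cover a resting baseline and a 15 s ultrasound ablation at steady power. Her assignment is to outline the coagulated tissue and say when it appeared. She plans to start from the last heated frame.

Will that frame's largest gain mark the lesion?

It may not. Coagulation increases scattering, probably shading the core, so its surroundings can overtake it.

What should she look for instead?

She should average baseline-normalized traces in ellipsoidal shells around the focus and fit A(1 − exp(−t/τ)) during sonication only. A clear rise that breaks off, with R² below about 0.95, suggests coagulation. The central downturn marks probable onset.

Can she assume this always works?

No. Results vary between laboratories, so she should compare her outline with histology.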